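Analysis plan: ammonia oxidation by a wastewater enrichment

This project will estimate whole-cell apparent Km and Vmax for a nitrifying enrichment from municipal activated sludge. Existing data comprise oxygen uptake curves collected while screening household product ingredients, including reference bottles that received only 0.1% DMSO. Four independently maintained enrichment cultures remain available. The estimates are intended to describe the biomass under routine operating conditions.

Primary estimates will come from fresh solvent-free curves. The existing bottles may read low because, in cultured ammonia-oxidizing bacteria, 0.1% DMSO can decrease both parameters by approximately one tenth to one third with no growth penalty. Sensitivity appears greater in Nitrosospira multiformis than in Nitrosomonas europaea. The evidence is limited and conflicting, so the analyst will test this enrichment directly and apply no borrowed correction.

Each culture will be washed and split between 0% and 0.1% DMSO. Both portions will be assayed concurrently to saturation at identical pH and temperature, with Km expressed as total ammonium.

The analyst will fit v = Vmax × S/(Km + S) per curve and compute paired solvent-to-reference ratios for each parameter. The 95% intervals will be exp(mean ± t × SD/√n), calculated from natural log ratios.

Existing curves will qualify for reuse only if both intervals lie between 0.85 and 1.15, this project's tolerance. Good fits or nonsignificant differences will not qualify them. The report will present solvent-free means with confidence intervals and, separately, the measured solvent effect.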